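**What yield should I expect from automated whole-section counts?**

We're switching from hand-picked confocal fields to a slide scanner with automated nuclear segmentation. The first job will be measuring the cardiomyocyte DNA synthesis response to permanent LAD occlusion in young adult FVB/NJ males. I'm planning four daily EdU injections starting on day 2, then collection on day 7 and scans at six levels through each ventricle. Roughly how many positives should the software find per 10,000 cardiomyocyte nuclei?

**Best answer**

Expect very few. As a rough guide, you might find five per 10,000 in the border zone and twenty per 10,000 in the infarct zone, and quite possibly fewer. At that level, a handful of misassigned interstitial nuclei could rival your real signal.

The main limit is your injection calendar. In the mice and injury you describe, cardiomyocyte labeling reaches its maximum around days 12–15, and first-week dosing picks up about a tenth as much or less. Labeling is down to around half the maximum by days 16–19, with little left at a month. The biology behind the delay is unexplained. A scanner lets you count more nuclei, but EdU only enters DNA made shortly after each injection, so no instrument can recover the peak from your day 7 hearts.

I would run it this way:

1. Move the injections to days 12–15, giving 200 µg EdU intraperitoneally once each day.
2. Collect on day 17 and cut your six levels.
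3. Stain for EdU and use a Tnnt2 intronic RNAscope probe to mark cardiomyocyte nuclei. Have the software classify nuclei by that signal.
4. Confirm that some interstitial nuclei contain EdU. If none do, suspect the injections or the stain.
5. Outline the border and infarct zones separately. Within each, divide double-positive nuclei by all Tnnt2-positive nuclei.
6. Call the output DNA synthesis in the peak window. It does not demonstrate division, and it represents only part of the whole response.

You should then see about 50 positives per 10,000 cardiomyocyte nuclei in the border zone (0.5%) and 200 per 10,000 in the infarct zone (2%).

A cumulative count would require labeling from early on until about one month. For a four-injection experiment like yours, start on day 12 and book the scanner for after the day 17 harvest.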